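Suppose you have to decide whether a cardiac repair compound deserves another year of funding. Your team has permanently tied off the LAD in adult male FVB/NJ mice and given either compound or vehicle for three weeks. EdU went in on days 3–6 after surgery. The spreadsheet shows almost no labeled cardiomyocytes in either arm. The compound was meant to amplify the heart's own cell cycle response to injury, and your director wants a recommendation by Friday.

Before you cancel anything, ask whether that response was under way when the label was available. EdU gives you a short snapshot after each injection. These animals reach their highest cardiomyocyte DNA synthesis at about days 12–15, and in week one you see a tenth of it or less. Your compound may have had almost nothing to amplify yet.

So tell the director that the decision needs another cohort. Give both arms 200 µg of EdU intraperitoneally every day from day 12 through day 15, and take the hearts on day 17. Mark cardiomyocyte nuclei with an intronic Tnnt2 probe. Your vehicle baseline should be near one in two hundred at the border and one in fifty inside the infarct. That means counting thousands of nuclei, with mice as your replicates.

Add a window on either side, too. The peak's position rests on little evidence, and a drug that merely moves it can look like a drug that raises it. Finally, if labeling does rise, ask for evidence of division before promising anyone new muscle.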